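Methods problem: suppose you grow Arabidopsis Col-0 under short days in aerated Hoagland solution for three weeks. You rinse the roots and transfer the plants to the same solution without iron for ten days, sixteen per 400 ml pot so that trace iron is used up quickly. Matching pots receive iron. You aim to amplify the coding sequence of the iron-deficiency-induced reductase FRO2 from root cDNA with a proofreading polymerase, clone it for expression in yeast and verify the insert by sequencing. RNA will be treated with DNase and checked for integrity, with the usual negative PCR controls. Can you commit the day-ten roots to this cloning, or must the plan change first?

The requirement is a root sample containing some intact, correctly spliced FRO2 message. Col-0 carries a functional gene, and its transcript accumulates in the root epidermis under iron deficiency. Some iron will survive rinsing in the root cell walls, and some will enter as an impurity in the salts, but sixteen established plants sharing 400 ml should draw that supply down well within ten days.

Crowding could also deplete other nutrients. However, 400 ml of full-strength Hoagland solution contains roughly 80 mg of nitrogen, enough for more than a gram of new dry matter, which is ample for small short-day plants over this interval. Aeration guards against hypoxia, and water loss is handled by routine topping up. Shared exudates and pH drift might complicate a quantitative comparison with the iron-fed pots, but they cannot alter the coding sequence.

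By day ten, the plants will probably be chlorotic and expression may have passed its peak. The roots should nevertheless remain alive and iron deficient, and PCR does not require maximal induction. Pooled roots from one pot should supply plenty of RNA, and the integrity check will expose serious degradation before reverse transcription. A coding sequence of a little over 2 kb is within the ordinary reach of both reverse transcriptase and a proofreading polymerase.

The remaining possibilities concern amplifying the wrong molecule. Genomic DNA is addressed by DNase and the negative controls, and would give a longer product because the gene contains introns. A related FRO transcript, an incompletely spliced message or a copying error would be evident when the insert is sequenced, and would ordinarily just mean choosing another colony.

Nothing in this workflow poses an appreciable risk to recovering a correct clone, so the day-ten roots can be committed to the cloning as planned.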